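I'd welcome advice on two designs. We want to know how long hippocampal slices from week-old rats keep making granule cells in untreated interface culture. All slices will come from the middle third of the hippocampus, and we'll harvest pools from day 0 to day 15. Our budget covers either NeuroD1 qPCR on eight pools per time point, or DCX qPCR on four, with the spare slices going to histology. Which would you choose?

Differences along the hippocampal axis would worry most people, but sampling only the middle third limits those. What matters more is that both designs take a gene that identifies young cells in living brain and trust its overall abundance in a dish. Expression can come loose from cell production when the surroundings change, and replication then only makes a misleading average more precise. If rat NeuroD1 behaves that way, your first design will overestimate how long neurogenesis lasts.

There is good reason to suspect it. In mouse slices, bulk NeuroD1 can hold nearly steady for two weeks while granule cell output falls about 90%, possibly because maturing cells fail to silence it. DCX and Hes5 roughly halve by day 3 and later reach 20–30% of baseline.

Take the second design, and use the histology to test whether DCX works in rats. Pulse sister slices with BrdU for 48 hours, starting on day 0 or day 7. Culture each group for 14 more days, then count BrdU/Prox1 cells per dentate area. Reject any transcript that stays level while those counts fall.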